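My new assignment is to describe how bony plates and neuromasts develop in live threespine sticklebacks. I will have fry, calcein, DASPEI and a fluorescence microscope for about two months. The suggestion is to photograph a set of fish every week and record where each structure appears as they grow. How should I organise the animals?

I can reuse fish for calcein, but reusing them for DASPEI makes neuromast labelling untrustworthy as they develop. There is only anecdote behind that, with uneven results across labs, so I want my own comparison. I will restain some fry throughout the schedule and judge their counts and brightness each week against stage-matched siblings on their first exposure, handled and imaged alike. Unless both label well and agree to the end, I won't trust restaining. I will start with one calcein-only cohort for plates and separate fish of many sizes, each given DASPEI once.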